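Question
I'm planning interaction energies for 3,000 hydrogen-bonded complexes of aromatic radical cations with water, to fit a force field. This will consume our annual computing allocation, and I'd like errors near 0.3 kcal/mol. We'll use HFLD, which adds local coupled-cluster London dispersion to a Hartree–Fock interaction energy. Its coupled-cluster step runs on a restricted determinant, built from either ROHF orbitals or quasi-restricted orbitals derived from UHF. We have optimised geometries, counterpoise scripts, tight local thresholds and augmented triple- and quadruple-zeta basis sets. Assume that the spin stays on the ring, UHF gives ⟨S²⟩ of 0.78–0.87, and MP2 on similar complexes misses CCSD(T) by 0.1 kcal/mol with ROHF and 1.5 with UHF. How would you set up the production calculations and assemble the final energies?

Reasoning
The MP2 comparison seems to settle this in favour of ROHF, but does its mechanism carry over? Spin contamination makes the perturbation series converge badly, and the resulting error can differ between complex and monomer. HFLD never adds that full correction. It adds only dispersion between fragments, so the 1.5 kcal/mol says little about the UHF interaction energy itself.

Where would the orbitals matter, then? Dispersion is perhaps 2–3 kcal/mol, so a few percent change between restricted references costs about 0.1. The Hartree–Fock term is more like 10–15, and a similar percentage uses your entire tolerance. Basis and threshold errors should be smaller with your settings, and spin migration is excluded by assumption.

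Full coupled cluster largely repairs a poor reference through orbital relaxation and correlation within each fragment. Here those repairs are missing from the energy. The quasi-restricted determinant is not variationally optimised, and its energy penalty need not cancel on binding, so I would not use its reference energy. ROHF is optimised but omits spin polarisation, which affects the ring's charge distribution and response to water. UHF includes it, and your contamination is moderate and should largely cancel with the spin staying on the ring. Nothing requires the first term to come from the determinant used for dispersion.

That inclines me towards UHF, though only moderately. Neither choice guarantees 0.3 kcal/mol. I know Hartree–Fock overestimates water's dipole by about seven percent, potentially worth 0.7 kcal/mol here, and its underestimated polarisability may only partly compensate.

I would run UHF, generate quasi-restricted orbitals for the coupled-cluster step, and assemble each energy as the counterpoise-corrected quadruple-zeta UHF interaction plus the dispersion extrapolated from triple and quadruple zeta. Have the scripts read the actual UHF energies, since the printed total may contain the restricted reference instead. Before releasing the allocation, compare about twenty small, varied complexes with basis-converged CCSD(T), assembling the ROHF version alongside. Proceed if UHF meets your target, switch if only ROHF does, and otherwise spend the time on fewer complexes with full local CCSD(T).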